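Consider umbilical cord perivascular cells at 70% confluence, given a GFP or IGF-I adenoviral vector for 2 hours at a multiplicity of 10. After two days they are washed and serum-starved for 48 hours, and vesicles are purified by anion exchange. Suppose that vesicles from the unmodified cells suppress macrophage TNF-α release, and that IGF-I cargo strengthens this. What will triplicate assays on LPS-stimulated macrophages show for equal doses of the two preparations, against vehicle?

Let's draw three bars, for vehicle, GFP vesicles and IGF-I vesicles, all with LPS. We are given that native vesicles suppress TNF-α and that IGF-I cargo adds to this, so the question is whether the preparation disturbs either effect.

First, could adenoviral transduction itself weaken the vesicles? Cells can sense the vector and change what they secrete. To lose the GFP effect against vehicle, though, we would need that response to abolish most of the native activity. A two-hour exposure at a multiplicity of 10 is mild for a standard replication-defective vector, and collection starts two days later, when the acute response should have largely subsided. Some change in potency is possible, but its disappearance is unlikely. Both preparations also receive the same treatment, so their comparison remains fair. We would need vesicles from untransduced cells only to claim that the native potency was fully preserved.

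Second, could leftover vector reach the macrophages and stimulate them? Adenovirus binds anion exchangers, so we can't rely on the column to remove it. But the input is modest, the vector should not multiply in these cells, and we wash before collecting. What remains should be a small stimulus beside LPS, and similar in both arms.

Third, some secreted IGF-I might accompany the vesicles. IGF-I itself is basic and should bind the resin poorly, although binding proteins could carry some through. That would affect how much of the extra suppression we credit to cargo, without reversing its direction.

So we expect the highest TNF-α with vehicle, less with GFP vesicles, and the least with IGF-I vesicles. The size of the gaps depends on dose, and the two preparations will separate most clearly at a dose where the GFP vesicles give only partial suppression.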